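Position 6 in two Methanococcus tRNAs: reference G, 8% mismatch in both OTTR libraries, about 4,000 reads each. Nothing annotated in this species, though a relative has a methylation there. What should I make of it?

It could easily be background. In archaeal OTTR libraries, unmodified G and C often exceed 5% mismatch and can pass a significance test, so I'd want above roughly 10% for a confident call at G. With roughly 320 mismatched reads per library, sampling noise is no concern, but a systematic artifact would reproduce just as well.

Still, m2G6 is possible. Because m2G still pairs with C, even a heavily modified site can leave a weak signature. Trm14 makes it in Methanocaldococcus jannaschii, but is mainly an enzyme of hyperthermophiles, so your species may lack it.

I'd spend an afternoon on these checks, in this order:

1. Compare it with background at G. Look at Gs across your libraries, including nearby ones and G6 in your other tRNAs. An 8% signal is persuasive if those sit below 1%, and much less so if many reach 5%. A substitution pattern matching known m2G sites in both tRNAs adds support.
2. Search the genome for a Trm14 ortholog. Use a reciprocal BLAST search, since the related enzyme acting at G10 can also come up. Check whether your relative modifies the same tRNAs, too.
3. Look for cross-mapping. If the mismatched reads carry other differences matching a related tRNA, especially at the pairing partner, position 67, they probably belong to it. Recount using unambiguous reads, and check that all gene copies in your strain have G6.
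4. Check for end effects. Position 6 lies near where the reverse transcriptase finishes, so untemplated additions and imperfect trimming can mimic substitutions. The signal should persist in reads that align cleanly through position 1.

If it passes and is significant against the G background, report it as "a moderate-confidence candidate for modified G6," without treating 8% as the fraction modified. That's enough for a survey.

If a conclusion depends on it, run an unmodified transcript of one tRNA through OTTR, where a similar mismatch rate would point to an artifact. Then either resequence a trm14 deletion, if your species has the gene and is tractable, or purify the tRNA for oligonucleotide LC-MS/MS. Bulk nucleoside analysis won't settle it, because m2G also occurs at other positions.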